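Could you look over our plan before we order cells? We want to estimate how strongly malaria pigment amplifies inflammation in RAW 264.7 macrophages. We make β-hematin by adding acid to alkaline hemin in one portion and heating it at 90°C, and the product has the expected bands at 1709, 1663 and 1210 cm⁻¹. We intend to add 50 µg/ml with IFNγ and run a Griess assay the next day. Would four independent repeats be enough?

Fix the crystal size before choosing the number of repeats. Fast acid addition and hot annealing tend to give aggregated nanocrystals, roughly a tenth the size of parasite crystals, with the same three infrared bands. Weight for weight, they stimulate more. Expect about a threefold boost over IFNγ where parasite-sized synthetic crystals would give twofold, although those figures rest on one mouse line. Repeats will only reproduce that difference.

First, remake the material. Dissolve 500 mg hemin in 100 ml degassed 0.1 M NaOH with 30 minutes of gentle stirring. With the stirrer running, bring it to about pH 4 by adding propionic acid dropwise over 20 minutes. Switch the stirrer off and hold at 70°C for 18 hours. Wash three times for three hours in 0.1 M sodium bicarbonate, with water in between. Alternate methanol and water three times, then dry under vacuum over phosphorus pentoxide.

Second, check each batch. Scanning electron micrographs should show uniform 0.8–1.0 µm crystals. In Cu Kα powder diffraction, look for (031) and (131) widths near 0.3° at half maximum, taking your instrument's broadening into account. Reject a batch near 0.8°. You need the images too, since oversized crystals also give sharp peaks.

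Third, dose at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. At 24 hours, divide nitrite in the combined treatment by nitrite with IFNγ only. Crystals by themselves should leave it at baseline. Include your present powder to measure how far it departs from the validated batch.

Finally, compare the validated batch with natural pigment at matched heme doses. Natural pigment has bound lipids and can be more stimulatory than acid-precipitated material. Support for that is limited, with crystal size unmeasured, so let this comparison decide whether your synthetic result is high or low.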